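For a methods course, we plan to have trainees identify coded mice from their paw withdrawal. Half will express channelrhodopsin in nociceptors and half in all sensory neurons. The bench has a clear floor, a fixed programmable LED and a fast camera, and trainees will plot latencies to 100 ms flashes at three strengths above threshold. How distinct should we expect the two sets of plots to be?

Your exercise asks people to tell two systems apart using inputs that differ in size but all begin instantly. Such inputs force cells to fire in step, and that common timing may cover up differences in which cells are taking part.

Expect the plots to overlap substantially. Both lines give a fast and a slow cluster, divided at around 75 ms, and differ mainly in the share of trials in each. Trainees could easily decide that adding touch fibers changes little. Yet with slowly increasing light, nociceptor-targeted mice withdraw at a fairly steady latency, while a single pan-sensory mouse may respond promptly on one trial and much later on another. Inhibition by touch fibers is only a proposed explanation, and the evidence for the contrast is limited, so try it on your lines beforehand.

Have the class test waveform as a variable in its own right. Keep the flashes and add a 15 s linear ramp that ends at withdrawal, piloted so that the faster line responds in about 1–2 s. Every mouse should get that same ramp at least seven times, counterbalanced with flashes, with two-minute rests or longer. Ask trainees to plot cumulative latencies for each waveform, and to calculate each mouse's median ramp latency and SD/mean before guessing its line.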